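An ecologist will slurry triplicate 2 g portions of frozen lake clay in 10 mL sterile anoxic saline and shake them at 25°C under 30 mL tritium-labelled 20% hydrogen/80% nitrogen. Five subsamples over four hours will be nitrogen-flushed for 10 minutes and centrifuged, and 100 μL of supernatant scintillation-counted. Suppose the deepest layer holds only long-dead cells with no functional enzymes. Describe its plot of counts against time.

The tritium assay works because hydrogenase splits hydrogen and exchanges its atoms with water, so labelled water accumulates with time. It grew out of work on enzymes and microbial suspensions and was adapted to sediments. It relies on the surrounding material being a poor catalyst for that exchange, and on unreacted gas being removable before counting. The question is whether lake clay shares those properties.

Minerals could in principle transfer tritium into water and mimic the enzyme. To produce a convincing slope, however, they would have to break the strong hydrogen bond within H2, roughly 436 kJ/mol, at an appreciable rate at 25°C. Platinum, palladium and clean metallic nickel can do this, but ordinary lake clay consists mostly of aluminosilicates, with some carbonate, organic matter and iron minerals. Its surface hydroxyls exchange readily with water, but hardly at all with molecular hydrogen, and reduction of its iron by hydrogen is very slow under these conditions. Nothing here suggests a metallic catalyst, so four hours should give little abiotic signal.

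Residual tritium gas could also contribute counts. Hydrogen is poorly soluble, at roughly 0.16 mM under this headspace, and wet clay retains it weakly. Ten minutes of nitrogen flushing should strip nearly all of it from a small subsample, and centrifugation removes the particles. Any residue, like any tritiated water already in the gas supply, would mainly add an offset rather than a sustained rise.

The clay therefore meets the method's requirements. The deepest layer should give an essentially flat line, with all five time points scattered around a low background and a slope indistinguishable from zero. The counts need not be zero, but they should resemble those of a killed-sediment blank, without the steady climb expected from a layer containing active hydrogenase.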